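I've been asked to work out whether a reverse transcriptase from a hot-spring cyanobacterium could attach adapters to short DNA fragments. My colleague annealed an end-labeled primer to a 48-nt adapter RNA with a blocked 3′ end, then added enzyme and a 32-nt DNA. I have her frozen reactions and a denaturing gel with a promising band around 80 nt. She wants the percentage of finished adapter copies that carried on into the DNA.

These bands arise whenever labeled primer gets extended, whatever the template. Jumping onto another blocked adapter, at its end or partway along, makes long cDNA too, as might free primer starting at template ends. Even 80 nt proves little. That behavior is known from just one enzyme, so I'll check ours by sequencing each longer band, amplifying independently of her fragment.

I'll multiply each intensity by the fraction of reads showing a properly primed, finished adapter copy followed by her fragment, then sum. I'll divide by finished, unswitched signal plus each longer band's intensity weighted by its properly primed, finished fraction. Multiplying by 100 gives her an approximate percentage.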